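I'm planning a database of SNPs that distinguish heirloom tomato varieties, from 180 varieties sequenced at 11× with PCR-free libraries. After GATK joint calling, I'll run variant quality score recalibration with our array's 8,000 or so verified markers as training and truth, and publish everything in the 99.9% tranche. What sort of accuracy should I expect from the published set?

Your setting specifies how many trusted examples to recover, and says nothing about how many errors come with them. That depends on how the worst examples look in your data. When their credentials come from a separate technology, some may look just like errors, and recovering them means collecting the errors too.

With a tomato array, it would be unsurprising for something approaching a tenth of the markers to fail ordinary hard filters in your reads. You are allowing only a thousandth to be rejected. The cutoff will drop accordingly, and the model will probably learn to tolerate poor mapping and strand bias. Expect a swollen set, perhaps by a quarter, with many likely false differences between varieties. That size is a rough guide from thin evidence, and it doesn't give you an error rate.

To improve the set, screen the markers themselves first, since a verified SNP can still be badly called. Take their records from your raw joint calls and delete those with QD < 2, FS > 60, MQ < 40 or SOR > 3, checking the thresholds against your own distributions. Give VariantRecalibrator the remaining markers as both training and truth, with a Phred-scaled prior of 13, and apply that model to the raw callset at 99.9%.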